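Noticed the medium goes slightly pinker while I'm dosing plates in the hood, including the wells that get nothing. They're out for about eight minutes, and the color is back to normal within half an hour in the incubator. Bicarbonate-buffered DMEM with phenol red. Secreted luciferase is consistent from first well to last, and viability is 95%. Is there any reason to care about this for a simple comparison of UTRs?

No, this is fine for your UTR comparison, and I would carry on as you are.

The medium is losing CO2 to room air, which raises the pH a little and turns the phenol red pinker. Back in the incubator, it takes up CO2 again and the color returns. Seeing the same change in untreated wells tells you that it comes from being in the hood rather than from anything you are adding. DMEM shows it readily because it usually contains a lot of bicarbonate.

Eight minutes is ordinary handling time, and the shift is brief compared with the hours over which secreted luciferase accumulates. Your results also address the two things that could matter. Consistent signal from first well to last argues against a dosing-order effect, and 95% viability shows that the cells are tolerating it. There is no need to add HEPES or change medium, particularly partway through a comparison.

Just keep the usual good habits of taking out one plate at a time, spreading each UTR's replicates across the plate, and including the same reference UTR on every plate. Collect the supernatants at the same interval after dosing, since a difference in accumulation time is more likely to distort your ranking than this color change is.

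If you later scale up and plates need to sit out for half an hour or so, dose in smaller batches or use medium with 10 to 25 mM HEPES for all conditions.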